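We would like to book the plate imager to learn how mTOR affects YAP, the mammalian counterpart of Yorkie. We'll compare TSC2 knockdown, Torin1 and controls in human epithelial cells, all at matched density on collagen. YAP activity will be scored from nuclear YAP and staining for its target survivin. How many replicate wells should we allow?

Density is the usual worry with YAP, but you have matched it. Our concern is that a far-reaching treatment is being judged by proxies. When it can move a proxy independently, replication only sharpens a biased estimate. In Raman microscopy of liquid crystals, the field that turns the molecules also distorts the focus, and averaging never removes that contribution.

Here mTOR could change survivin synthesis, or what nuclear YAP accomplishes, leaving you confident of a false activation or inhibition.

Fly wing discs give grounds for suspicion. High TOR lowers two Yorkie products, DIAP1 and bantam, seemingly without involving Yorkie. Low TOR makes pouch Yorkie more nuclear and less phosphorylated while its binding and output drop. Your cells may behave differently, so run a pilot before fixing numbers. Measure CTGF, CYR61 and survivin transcripts beside both stains, with YAP/TAZ knockdown as a control. Faithful stains should follow the transcripts. If they don't, check enhancer occupancy, and calculate replication from the variation in transcription between independent cultures.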